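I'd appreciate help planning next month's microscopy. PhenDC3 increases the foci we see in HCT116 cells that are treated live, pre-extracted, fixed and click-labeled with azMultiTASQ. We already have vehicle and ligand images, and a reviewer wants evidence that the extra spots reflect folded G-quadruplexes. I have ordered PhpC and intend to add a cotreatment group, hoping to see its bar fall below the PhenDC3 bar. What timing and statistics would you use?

Plan to compare two rises, because that bar may stay high even if PhpC works. In this preparation, PhpC alone can increase nuclear foci by about half and cytoplasmic foci severalfold. The evidence is limited and the cause unknown, so measure this baseline yourself.

1. Include vehicle (V), PhenDC3 (L), PhpC alone (P) and both (PL) in every independent repeat.
2. Start 20 µM PhpC an hour ahead of a four-hour ligand exposure. Choose the lowest subtoxic ligand dose that reliably adds foci, since PhpC binds weakly.
3. After fixation, apply 20 µM probe for one hour and click on the dye. Score each compartment with unchanged thresholds, omitting nucleoli.
4. Calculate L/V and PL/P from each repeat's means. Provided L/V clearly exceeds one, R = (PL/P)/(L/V) below one indicates suppression. Test log R across repeats.
5. Report P/V, and verify that spots remain resolvable and PL − P is less than L − V. Otherwise, saturation or a larger denominator could explain the low R.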